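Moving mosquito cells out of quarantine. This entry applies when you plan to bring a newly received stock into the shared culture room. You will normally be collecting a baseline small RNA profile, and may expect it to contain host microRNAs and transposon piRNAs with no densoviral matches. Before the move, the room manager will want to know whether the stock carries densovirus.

Test every incoming stock by controlled RT-PCR, even when its profile contains no viral reads. Sequencing can miss densovirus entirely: an Anopheles gambiae Mos55 stock can be RT-PCR-positive without detectable viral small RNAs, while another positive stock is rich in viral piRNAs. The frequency of such misses is uncertain, so we check other lines as well.

1. Extract total RNA from the quarantined culture itself. Results from the sender's stock are no substitute, because culture history, resident viruses and RNA preparation can differ.
2. Prepare an untreated aliquot, a DNase I digest and an RNase A digest, because densoviral DNA can end up in the RNA. Use 10 µg RNA per digest and incubate at 37°C for 30 minutes. Heat to 65°C, then clean up by phenol–chloroform extraction and isopropanol precipitation.
3. Reverse transcribe with random primers and amplify two viral regions, so that each can corroborate the other. Amplify a host ribosomal protein gene to show that the cDNA is usable.
4. Run a known positive to show that the assay works, a no-template control to reveal contamination and a control lacking reverse transcriptase to reveal amplification from DNA.
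5. Confirm that the viral targets agree. Read DNase-resistant signal that needs reverse transcriptase as transcripts. Read RNase-resistant signal as DNA, which PCR on extracted DNA can also check.
6. Where you need to separate active infection from integrated sequence, which also amplifies, map any 18–23 nt and 24–32 nt viral reads separately by strand and position. A localised patch of mostly antisense piRNAs suggests an integrated fragment. Try PCR beyond the patch first, bearing in mind that a full-length insertion would remain possible.
7. Log infection status apart from the small RNA response. Healthy host reads prove only that the library worked, so an empty profile alone is logged as "undetermined; no viral small RNAs detected."

Keep confirmed positives in quarantine as infected. Move a stock, labelled "densovirus not detected," only when its direct test is negative and its controls have passed.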